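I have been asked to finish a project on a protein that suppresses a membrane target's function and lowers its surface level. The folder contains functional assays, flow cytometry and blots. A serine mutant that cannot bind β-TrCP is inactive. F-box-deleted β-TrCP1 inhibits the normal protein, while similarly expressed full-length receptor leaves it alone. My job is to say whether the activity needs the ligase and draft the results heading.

At first I count two lines of evidence, but both make the same site unavailable. Anything else that docks there could be shut out too. The full-length control doesn't help, since it might let go while the fragment stays bound. For now, my heading can claim only that an intact motif is required.

I need to remove the cell's own receptor while leaving the site free.

1. I'll deplete β-TrCP1 and β-TrCP2 singly and together with independent siRNAs, quantifying the loss by protein where possible.
2. I'll check that a known ligase-dependent process fails in those cells, ideally one using this motif.
3. For each condition, I'll divide the readout with my protein by the readout without it, because depletion alone can shift the baseline.
4. I'll compare each ratio with one and with the control-siRNA ratio. Matching one means abolished, matching the control means intact, and falling between means reduced.
5. I'll score function, surface level and total abundance separately, since degradation can stop while some surface removal continues.
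6. Most importantly, I'll knock out both paralogs, add receptor back, and compare wild-type protein with the mutant in each background.

If wild type falls to the mutant's level and recovers on add-back, the motif-dependent activity needs the ligase here. If it still outperforms the mutant in the knockout, that supports a ligase-independent role for the motif. Whatever activity they share is motif-independent.

Should siRNA abolish activity, I'll confirm by rescue with resistant receptor. Should activity survive, I'll write "persists after knockdown" and report any reduction. Leftover receptor might suffice even when my control process fails.

This reasoning draws on one protein in a few cell lines, and labs disagree about it. I won't assume either answer before checking our cells.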